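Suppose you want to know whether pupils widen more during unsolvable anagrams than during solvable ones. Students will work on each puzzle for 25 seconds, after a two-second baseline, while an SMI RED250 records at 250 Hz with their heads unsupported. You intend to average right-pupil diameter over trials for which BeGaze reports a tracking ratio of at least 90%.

**What matters about unsupported heads on this tracker?** In head-free RED250 recordings, long gaps get labeled as blinks, which BeGaze counts as tracked. Many gappy trials pass, and near-perfect ones can lack about a third of one eye's signal.

**What should you measure?** For every trial and baseline, divide raw, positive, non-blink right-pupil samples by seconds × 250, and find the longest blink.

**What if large gaps appear?** Workable limits, not proven best, are 5,000 ms per blink in trials and 500 ms in baselines. Exclude trials exceeding either, and those with poor coverage.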